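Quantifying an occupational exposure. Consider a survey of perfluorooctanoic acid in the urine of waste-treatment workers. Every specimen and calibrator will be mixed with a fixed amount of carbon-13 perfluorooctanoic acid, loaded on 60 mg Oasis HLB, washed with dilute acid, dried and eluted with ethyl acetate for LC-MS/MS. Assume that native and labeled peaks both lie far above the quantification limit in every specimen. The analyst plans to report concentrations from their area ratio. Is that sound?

It is sound. Sorbent choice becomes a problem when extraction loss pushes a peak too low to quantify, or when a new analyte is assumed to share another compound's recovery. With urine, an acidic wash and ethyl acetate elution, 60 mg HLB recovers perfluorooctanoic acid much less well than 30 mg Bond Elut Plexa. An assay short of signal would call for comparing the two with spikes made before and after extraction.

Here, the analyte's own carbon-13 form is present before the sample reaches the cartridge. Both forms are lost in the same proportion, leaving their ratio unchanged, and both peaks remain comfortably measurable. Higher recovery would enlarge the peaks without changing the reported concentration. The usual procedure therefore applies.

1. Measure equal volumes of specimens, calibrators and controls. Add the same amount of labeled standard to each, mix, and allow it to equilibrate.

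2. Extract them all alike. Include a reagent blank to reveal contamination, and a blank containing only the labeled standard to reveal any native compound it contributes.

3. Integrate both peaks and calculate R = native area / labeled area.

4. Fit the calibrators to R = slope × concentration + intercept, over a range that covers the specimens.

5. Calculate each specimen's concentration as (R − intercept) / slope, allowing for any dilution.

6. Confirm that blanks and controls meet the laboratory's normal acceptance limits, and review the labeled peak in each injection as usual.

No separate recovery factor belongs in this calculation. The ratio has already compensated for extraction loss, and dividing by recovery again would inflate the result. Because the two forms elute together from the LC column, their ratio also compensates for ion suppression.

The analyst should stay with HLB and report the concentrations from the calibrated ratios as planned.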